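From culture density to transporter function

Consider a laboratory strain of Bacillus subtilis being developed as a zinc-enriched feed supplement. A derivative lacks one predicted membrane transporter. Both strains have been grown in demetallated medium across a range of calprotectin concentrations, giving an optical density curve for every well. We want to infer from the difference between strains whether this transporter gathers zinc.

As a simple model, let the scarcest nutrient set growth. Write M for the growth that available manganese permits, and Zp and Zm for the growth that zinc permits in parent and mutant. The observed gap is

D = min(Zp, M) − min(Zm, M).

An uptake defect means Zm < Zp. However, calprotectin binds both metals and lowers all three quantities. Once M falls below Zm, D = M − M = 0, despite the defect. Plentiful zinc also erases the gap. The full difference appears only when zinc stays scarce and M exceeds Zp. **The main series therefore needs excess manganese and no added zinc.**

The amount follows from binding. A 24 kDa heterodimer holds one manganese, so C µg/mL captures C/24 µM. For doses spanning 0–400 µg/mL, 25 µM final MnCl₂ exceeds the maximum of about 17 µM.

Other nutrients must not become the limit, so supply Chelex-treated RPMI with 10 µM FeSO₄, 1 mM MgSO₄ and 0.1 mM CaCl₂. Tight binding needs calcium, and mixing medium 4:1 with protein in 20 mM Tris at pH 7.5, 100 mM NaCl, 10 mM β-mercaptoethanol and 3 mM CaCl₂ provides about 0.7 mM. To reduce metal carryover, hold overnight cultures at 1:20 in unsupplemented treated RPMI for an hour before inoculating at 1:50.

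After examining the curves, calculate OD(C)/OD(0) at 10–12 hours within each strain and medium. An IC50 requires a converged fit. Minimal zinc is justified only if a strain fails in the manganese medium at C = 0.

The model predicts smaller gaps in parallel series with neither metal, 25 µM zinc, or both. Zinc can also raise M by filling the protein's manganese site, so verify independently with 10–25 µM TPEN in rich medium, zinc rescue and complementation.

Experimental support is sparse and inconsistent between laboratories. Check doses, timing and especially manganese tolerance in your strain. The design measures neither manganese uptake nor total calprotectin potency.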